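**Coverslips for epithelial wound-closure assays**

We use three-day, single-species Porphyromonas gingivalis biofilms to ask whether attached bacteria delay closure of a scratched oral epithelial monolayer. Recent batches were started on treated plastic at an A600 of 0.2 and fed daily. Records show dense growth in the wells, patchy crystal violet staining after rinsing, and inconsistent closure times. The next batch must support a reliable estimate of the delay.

1. Pre-reduce brain heart infusion with hemin and menadione for 48 hours or longer, because oxygen hinders growth.
2. Wash a 48-hour anaerobic culture once in PBS to remove spent broth, then resuspend it in the reduced medium.
3. **Seed at A600 0.01.** This matters most, because heavier inocula can leave less biofilm or none, making closure times uninterpretable. Multiply the final volume by 0.01 and divide by the stock A600 to get the stock volume.
4. Grow anaerobically for 72 hours, changing about three-quarters of the medium daily to replenish nutrients. Extra cells are unnecessary to offset feeding losses.
5. Rinse gently once in PBS so that you transfer attached material.
6. Before scratching monolayers, check 0.003, 0.01, 0.03, 0.1 and 0.3 with three independent cultures, since support for the density effect is slim. Select by retained crystal violet minus a medium-only coverslip. Corroborate with species-specific qPCR, which also detects dead cells and extracellular DNA.
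7. If coverslips are bare, inspect the wells. Cloudiness suggests poor attachment, so seed fewer cells first. Clear medium suggests poor growth, so check viability and anaerobiosis.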